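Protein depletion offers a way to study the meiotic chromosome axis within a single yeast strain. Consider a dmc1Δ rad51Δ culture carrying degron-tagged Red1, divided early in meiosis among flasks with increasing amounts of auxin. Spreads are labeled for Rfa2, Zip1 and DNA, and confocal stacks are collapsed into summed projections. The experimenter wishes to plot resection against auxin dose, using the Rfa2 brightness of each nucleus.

Location matters as much as brightness in these images. As Red1 becomes scarce, more nuclei carry bulky RPA clumps where DAPI is faint. Cells unable to resect also form them, so a summed projection can brighten without gaining resected DNA. Confocal optics record the clumps as faithfully as the chromosomes.

Treat a rad50S degron strain, which makes unresected breaks, with the same auxin series. Use its images to fix area and DAPI thresholds for clumps, and apply these blind to at least 100 Zip1-positive nuclei per condition, collected before prophase exit. Tally clumps separately. In every nucleus, sum the remaining signal within an unfilled chromatin mask, then deduct that area times background per pixel.

This procedure has not been validated as a resection assay. It is interpretable only if the control drops near baseline and the dose trend tolerates different thresholds. Build the resection curve itself from hotspot Southern blots, plotting the lane fraction in bands above the parental fragment, less the starting value. Determine break levels separately.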